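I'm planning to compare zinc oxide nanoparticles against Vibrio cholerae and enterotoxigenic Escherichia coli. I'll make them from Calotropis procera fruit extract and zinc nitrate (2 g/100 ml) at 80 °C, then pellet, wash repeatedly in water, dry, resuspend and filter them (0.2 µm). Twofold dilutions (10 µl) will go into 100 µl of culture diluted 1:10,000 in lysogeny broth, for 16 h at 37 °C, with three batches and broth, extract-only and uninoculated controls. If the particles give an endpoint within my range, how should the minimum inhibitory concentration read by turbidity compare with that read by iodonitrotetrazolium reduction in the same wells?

If this gave a wrong MIC despite clean controls, I would look first at the filtration. Dried zinc oxide aggregates, and a 0.2 µm filter could retain much of the weighed material in all three batches. That is quite likely, and losing half would inflate the nominal MIC by one dilution. It would shift both readouts equally, though, so the comparison survives.

Soluble carryover could also inhibit growth, and the extract-only control would miss residual zinc nitrate. However, repeated washing followed by elevenfold dilution should leave far less than the roughly millimolar zinc needed in rich broth. Zinc released by the particles themselves is part of their activity.

Particle cloudiness could separate the readings by mimicking growth, but a filtered, diluted suspension should scatter little compared with an overnight culture. Uninoculated wells at matching concentrations will reveal any background.

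I expect the two MICs to agree for each organism, usually in the same well and occasionally one twofold step apart. From your small inoculum, wells that grow for 16 hours should be both turbid and red, while inhibited wells stay clear and uncoloured. Faint growth may put the iodonitrotetrazolium endpoint one step higher. Read turbidity before adding the dye, and measure zinc in the filtrate before quoting absolute concentrations.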